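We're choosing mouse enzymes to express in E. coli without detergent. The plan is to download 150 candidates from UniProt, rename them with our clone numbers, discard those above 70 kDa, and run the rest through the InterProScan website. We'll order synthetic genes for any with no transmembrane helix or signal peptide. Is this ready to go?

Your filter rewards an empty result, and your inputs are copies of database records. When software retrieves old answers for familiar records, an analysis that was never included can look just like one that found nothing. A membrane enzyme could therefore pass, and you'd pay for a gene whose product ends up in the pellet.

Add one step before ordering. In about 2013, the website could return normal domains but no helices for exact UniProt matches, reportedly for licensing reasons and probably through such retrieval. A one-residue edit restored the helices, but renaming leaves the sequence recognisable. I can't say whether your version does this, and I'd be equally wary of absent signal peptides.

Put the unedited candidates through standalone TMHMM and SignalP, keeping InterProScan for domains. Order a gene only when its sequence is complete and both programs have returned an explicit negative.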